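Dear student,

It would be easy to dismiss a plant virus gene on learning that aphids grow poorly on infected plants with or without it. Yet in hosts lacking normal RNA silencing, the intact virus apparently makes the plant toxic, while the deletion virus discourages feeding. Small aphids result either way.

You might likewise dismiss a memory circuit because rats still alternate between maze arms when it is partly silenced. They possibly fall back on how the arms look or feel, since rotating the maze uncovers a deficit. In both cases, the score holds steady while the means of reaching it may change.

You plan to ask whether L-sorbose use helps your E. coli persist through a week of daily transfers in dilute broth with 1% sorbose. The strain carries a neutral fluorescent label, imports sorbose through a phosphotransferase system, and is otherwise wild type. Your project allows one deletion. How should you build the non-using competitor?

Persistence is your equivalent of aphid weight or maze score, and the cell's other sugar transporters are its fallback. Take away only the dedicated importer and both competitors may still feed, persuading you that sorbose confers nothing. Happily, you needn't identify the fallback, because the imported sugar goes on to one enzyme.

A sorAM transporter mutant can still grow on sorbose, probably through other phosphotransferase systems, whereas a sorE reductase mutant cannot. Delete sorE in frame, and confirm the block over 72 hours on sorbose alone. Then grow the mutant in your broth with and without sorbose, since it can be inhibited, plausibly by accumulated sugar phosphate. If so, seek a concentration that benefits the parent harmlessly. Failing that, report the competition as measuring lost nutrition and sugar sensitivity together.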